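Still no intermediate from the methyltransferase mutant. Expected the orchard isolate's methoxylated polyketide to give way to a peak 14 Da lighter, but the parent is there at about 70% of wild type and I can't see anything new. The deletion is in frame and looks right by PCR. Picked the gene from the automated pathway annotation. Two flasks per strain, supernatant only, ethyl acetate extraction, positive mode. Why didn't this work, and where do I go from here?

You most likely deleted a methyltransferase that doesn't make this methoxy group. Losing the sole responsible enzyme should abolish the parent, and 70% from two flasks could be ordinary variation. Extraction or ionisation could hide an intermediate, but wouldn't explain the surviving parent.

1. The gene, or the whole cluster, may be misassigned, since automated annotation predicts substrates poorly. Check that the PKS and tailoring genes fit your compound, then compare all candidate methyltransferases with characterised O-methyltransferases. Unless the cluster is already proven, disrupt its ketosynthase, which should eliminate production.
2. Another enzyme may cover for the deletion. Search the whole genome for paralogues and, if there is a convincing one, delete it in both wild type and your mutant.
3. An intact copy may survive in a mixed culture or duplicated region. Restreak to single colonies and run PCR with primers inside the deleted segment, using wild type as the positive control.

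Do that PCR and the genome search first, as both are quick. For the next mutant, use at least three flasks, extract mycelium and acidified supernatant, and run both polarities, since a free phenol often shows better in negative mode. Look for a loss of 14.016 Da, but also compare whole profiles for shunt products. If knockouts stay ambiguous, express the cluster heterologously and make the deletions there.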